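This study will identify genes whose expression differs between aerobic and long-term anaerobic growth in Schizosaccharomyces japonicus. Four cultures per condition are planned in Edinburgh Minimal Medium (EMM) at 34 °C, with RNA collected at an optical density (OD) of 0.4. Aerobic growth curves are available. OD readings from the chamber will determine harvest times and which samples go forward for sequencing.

The expression analysis depends on first confirming sustained anaerobic growth in the study medium. Otherwise, differences attributed to oxygen could reflect growth arrest. The organism grows without oxygen or added sterols and can attain near-aerobic rates in EMM at 37 °C. Reports on EMM nevertheless conflict between laboratories, and neither temperature nor any other cause has been established. A pilot in our chamber at 34 °C will therefore precede all RNA collection.

**Cultures will be adapted first.** Starters in EMM and yeast extract with supplements (YES) will grow aerobically overnight at 30 °C. Each will seed an oxygen-purged preculture of the same medium inside the chamber. At the end of exponential phase, these will seed the pilot flasks. This dilutes lipids synthesised in air, which can support temporary growth.

**Controls will decide the medium.** Both media will be followed in both atmospheres, with anaerobic YES as the positive control. Persistent growth of an anaerobic S. pombe control will prompt an oxygen check and a repeat. EMM will be rejected if it fails anaerobically while aerobic EMM and anaerobic YES succeed.

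**Any replacement will apply to both arms.** The tested options are YES and a defined medium, which we prefer. The latter contains yeast nitrogen base without amino acids, 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, adenine at 93.75 mg/l, and uracil, histidine and leucine at 75 mg/l each, regardless of genotype. Neither requires ergosterol or Tween 80.

**Pilot curves will set the harvest.** We will estimate lag, plateau and μ, the exponential-phase slope of ln(OD) on time. Provided OD 0.4 lies within that phase, harvest is expected at lag + ln(0.4/starting OD)/μ. Otherwise, the target will be lowered. Cell counts will verify OD comparisons because anoxia affects cell dimensions. Only exponentially growing cultures will be sequenced, and doubling times, ln(2)/μ, will accompany the expression results.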